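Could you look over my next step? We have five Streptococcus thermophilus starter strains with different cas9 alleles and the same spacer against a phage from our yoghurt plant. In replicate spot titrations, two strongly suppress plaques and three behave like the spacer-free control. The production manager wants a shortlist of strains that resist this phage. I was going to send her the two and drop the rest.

Go ahead with those two. Plaque assays mislead when a lack of protection is taken to mean that no interference remains, because repeated infection can apparently mask weak activity. That question would call for plasmid transformation. Your manager is asking about phage resistance itself, which your plates measure directly.

Divide each strain's phage titre by the titre on the spacer-free control, and rank the strains by this efficiency of plating, lowest first, showing the replicate scatter. Describe the other three as giving no detectable protection against this phage.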